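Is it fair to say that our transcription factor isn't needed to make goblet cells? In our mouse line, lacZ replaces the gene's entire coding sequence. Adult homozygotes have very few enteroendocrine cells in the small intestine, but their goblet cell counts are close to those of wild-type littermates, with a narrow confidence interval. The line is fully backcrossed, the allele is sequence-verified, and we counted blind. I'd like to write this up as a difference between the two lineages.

**Best answer:** The detail that matters is that your lacZ replaces the whole coding sequence. Plenty of lacZ lines are gene traps, with the reporter sitting in an intron and the coding exons still present. In those, occasional splicing past the insertion can make enough protein to sustain one lineage even as another collapses, so a normal cell count has to be checked against a deletion.

Your homozygotes already carry a verified germline deletion. No splicing event can recover a protein whose coding sequence is missing, so the straightforward reading holds and you don't need another allele to settle this.

Write it up in the normal way. Show counts per villus for both lineages from the same intestinal region, with one point per mouse, and give each difference from wild type with its confidence interval. If you counted heterozygotes, put them in their own column. You can then state that the factor is required for normal enteroendocrine cell numbers and dispensable for normal goblet cell numbers in the adult small intestine.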